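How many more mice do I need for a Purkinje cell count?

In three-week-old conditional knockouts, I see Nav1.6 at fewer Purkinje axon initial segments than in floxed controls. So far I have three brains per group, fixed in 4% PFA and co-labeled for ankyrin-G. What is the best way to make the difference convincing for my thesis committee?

The natural move is to add mice, but that would repeat any detection bias. PFA or a weak antibody can hide Nav1.6 more in one genotype, and the gap can disappear with better staining. Before claiming even a reduction, fix your next animals in 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and choose an antibody that labels nearly every control segment. It isn't clear which change matters more, so make both. Score within Kv1.2-positive pinceaux, after confirming both groups have them, because ankyrin-G clutters the granule layer.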